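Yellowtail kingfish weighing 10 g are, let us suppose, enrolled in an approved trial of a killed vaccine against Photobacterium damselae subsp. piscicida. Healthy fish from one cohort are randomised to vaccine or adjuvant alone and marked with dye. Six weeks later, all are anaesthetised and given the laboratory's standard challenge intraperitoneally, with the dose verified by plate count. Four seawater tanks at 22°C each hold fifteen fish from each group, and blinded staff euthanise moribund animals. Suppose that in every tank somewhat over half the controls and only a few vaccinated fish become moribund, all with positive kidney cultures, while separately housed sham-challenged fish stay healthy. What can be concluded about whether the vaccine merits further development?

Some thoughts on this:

Could a difference this large be chance? There are sixty fish per group, so somewhat over half means roughly 55 percent of controls. If I take a few per tank to mean about 15 to 20 percent of vaccinates, the gap is 35 to 40 percentage points, with a standard error near eight. That exceeds four standard errors and corresponds to preventing about two thirds of cases. A tank effect cannot readily explain it, because both groups share each tank and the advantage appears in all four.

Might the fish be responding to something other than the vaccine antigen? Adjuvants stimulate innate defences, but the controls received adjuvant too, and six weeks allows much of that early stimulation to fade. Randomisation and blinding guard against healthier fish or kinder scoring favouring one group. Healthy sham-challenged fish argue against handling injury, while positive kidney cultures tie the illness to systemic infection.

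Does sharing water distort the comparison? Sick controls could shed bacteria and add to their neighbours' exposure, but every fish received the same verified challenge and tankmates encounter the same water. I see no way for that to manufacture such a consistent advantage.

What about injecting the challenge? It bypasses the gills, skin and gut, so it cannot measure protection at those surfaces. That would matter greatly had the vaccine failed, since a benefit at entry could have been missed. Here the fish were protected even with those barriers bypassed, against an organism that kills through septicaemia. The size and duration of the benefit on farms might differ, but establishing those is the purpose of further development, and they need not be known to justify it.

On these results, I am confident that the vaccine substantially reduces severe disease after intraperitoneal challenge at six weeks in juvenile kingfish under the conditions tested. It merits further development, and the work should go ahead.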